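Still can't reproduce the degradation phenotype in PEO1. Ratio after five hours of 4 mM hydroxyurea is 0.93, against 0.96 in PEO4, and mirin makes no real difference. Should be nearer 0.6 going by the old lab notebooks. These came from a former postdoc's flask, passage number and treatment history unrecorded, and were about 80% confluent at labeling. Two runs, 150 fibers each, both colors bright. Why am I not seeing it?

Your PEO1 stock has most likely been overtaken by BRCA2 revertants, which are common in this line and restore fork protection. A mix-up with PEO4 comes next, and STR profiling won't reliably separate them. Sequence around BRCA2 c.4965C>G (Y1655X), looking for mixed peaks, and check RAD51 foci four to six hours after 10 Gy. If the stop is lost or foci match PEO4, get an early vial or fresh stock, and verify that too.

If the cells are still deficient, suspect weak hydroxyurea. Make it fresh, wash out IdU thoroughly, and confirm that it stops EdU incorporation. Confluence is less likely to matter, but label at 50 to 60%.

Include BRCA2-depleted PEO4 next time. If those degrade and PEO1 doesn't, the flask is your problem.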